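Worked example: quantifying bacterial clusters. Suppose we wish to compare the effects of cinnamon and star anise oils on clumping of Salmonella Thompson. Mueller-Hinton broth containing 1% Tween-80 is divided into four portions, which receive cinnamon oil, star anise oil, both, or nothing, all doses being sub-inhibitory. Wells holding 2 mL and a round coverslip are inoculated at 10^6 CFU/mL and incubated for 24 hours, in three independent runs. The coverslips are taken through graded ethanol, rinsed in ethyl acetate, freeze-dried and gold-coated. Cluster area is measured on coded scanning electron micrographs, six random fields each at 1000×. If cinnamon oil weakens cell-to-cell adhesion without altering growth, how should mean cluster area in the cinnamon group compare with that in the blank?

Tween-80 at 1% is roughly 8 mM, hundreds of times its critical micelle concentration, so it could reduce attachment and hold some oil in micelles. However, the blank contains the same amount, so its direct effect cannot be credited to cinnamon. It would erase the comparison only by virtually abolishing clumping in the blank or leaving too little free oil to act. The first is unlikely, since Salmonella also coheres through protein fibres and polysaccharide, and the second is excluded by the premise that adhesion is weakened.

Crowding could also make separate clusters merge. Growth to roughly 10^9 cells/mL supplies enough bacteria to cover the coverslip several times, but many remain suspended, and successive solvent changes remove much of the loose sediment. A field roughly 100 µm across comfortably accommodates clusters of tens to hundreds of 2 µm cells. Dehydration shrinks both groups similarly, while any breakup of weakly bound clumps would reinforce the expected difference.

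Mean cluster area should therefore be smaller with cinnamon oil than in the blank, with more single cells and small groups. The areas describe clusters retained after processing, rather than their original dimensions in broth.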